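In male mice given repeated closed-head impacts, a few millimeters of placement decide whether periorbital allodynia is present six days later. Impacts over bregma lower von Frey thresholds by roughly 0.8 g, while identical impacts about 5 mm farther forward leave them near sham. Both delay righting by close to a minute. Matching a protocol's energy, impact count and righting time therefore does not ensure headache-like behavior, so center impacts over bregma when you need it.

Why placement matters is unsettled. Bregma impacts may injure trigeminal endings near sutures and vessels, or they may move the head differently and cause a more severe brain injury that righting time is too coarse to detect. Aiming at bregma works either way.

Give one 0.7 J midline impact daily for four days under isoflurane, with shams receiving the same anesthesia. Fix head position using external landmarks, and verify the contact point, for example by inking the piston. Measure periorbital thresholds six days after the last impact, blind to group. If righting is delayed but thresholds are unchanged, check placement before raising the energy or blaming the assay.

Righting time remains a useful measure of loss of consciousness, and glial markers still report the brain's response to injury. Neither establishes allodynia, since both increase after impacts at either site, although the glial response is stronger at bregma. Grimace scores around day five and injury-marker expression in the trigeminal ganglion around day seven both rise after bregma impacts. They are workable supporting measurements, but the ganglion marker reports injury and should not be read as a test of pain.

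The site effect holds for young adult male C57BL/6J mice on the CHIMERA rotational impact device, with the schedule above and Egr1 mRNA as the ganglion marker. Check before relying on it in females, other strains or species, with other energies or devices, or at positions between the two sites. Do not assume that forward impacts are painless, because they could still cause spontaneous pain or threshold changes that are small or appear on other days.

If you work outside these conditions or need another site, pilot randomized sham, bregma and alternative-site groups at equal energy, measuring thresholds at baseline and day six and estimating the site difference with a confidence interval. Standardize on bregma if only it lowers thresholds, use either site if both do, and check placement, delivered energy and the assay if neither does.

By default, aim at bregma, verify the contact point, and judge allodynia from periorbital thresholds against sham.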